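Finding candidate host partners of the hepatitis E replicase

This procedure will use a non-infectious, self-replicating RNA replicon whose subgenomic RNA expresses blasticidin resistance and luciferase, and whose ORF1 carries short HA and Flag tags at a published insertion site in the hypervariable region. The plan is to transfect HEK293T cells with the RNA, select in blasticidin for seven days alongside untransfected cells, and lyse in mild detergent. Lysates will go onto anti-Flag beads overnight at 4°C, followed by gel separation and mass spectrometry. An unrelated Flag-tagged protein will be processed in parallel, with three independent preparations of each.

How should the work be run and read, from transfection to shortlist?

The resistance marker and luciferase are expressed from a subgenomic RNA that only a working replicase can make. This answers the natural worry that tags inside ORF1 might disable it. The tags are short and occupy an established site in a region that tolerates insertions, and an inactive replicon could not sustain cells through a week of blasticidin. A modest loss of efficiency would reduce the yield, but the surviving cells would still contain functioning replicase. The tagged protein is therefore a suitable bait, and the work can proceed as planned.

Transfect the RNA, allow the cells to recover, and select for seven days. Harvest once the untransfected cells have died and the survivors give luciferase well above background. Lyse cold in mild detergent with protease inhibitors, clarify, and save an input sample. Incubate equal amounts of replicon and control lysate protein with equal bead volumes overnight at 4°C, then wash and elute identically. Confirm bait recovery by blotting a small portion, using HA to identify ORF1.

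Separate the eluates on a gel and digest matching slices from the whole of each lane, so that faint partners are included. Search the spectra against human and bait sequences at a 1% false discovery rate. ORF1 should be well represented in the replicon samples and essentially absent from controls.

Compare each host protein's abundance across the three independent preparations. Proteins recovered similarly with both baits are background. Shortlist those with at least two unique peptides and consistent enrichment over the control, using roughly fourfold as a working threshold, and rank them by enrichment and reproducibility. These are the candidate direct or indirect partners of the replicase, ready for reciprocal immunoprecipitation and depletion experiments.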